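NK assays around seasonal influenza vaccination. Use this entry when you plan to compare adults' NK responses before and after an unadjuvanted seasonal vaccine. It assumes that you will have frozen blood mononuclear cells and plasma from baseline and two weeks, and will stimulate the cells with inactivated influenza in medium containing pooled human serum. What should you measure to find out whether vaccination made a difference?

1. Don't rely on CD107a and CD25 alone. Pooled adult serum supports their induction before vaccination, and in fixed serum they barely change afterward.
2. Assess the cells by IFN-γ in one serum lot, grouped by cytomegalovirus status, because the average rise is mainly in seronegative donors.
3. Assess antibodies by CD107a, putting pre- and post-vaccination plasma on identical baseline cells. Separate vaccine types, since no rise is expected after nasal vaccine.
4. Pilot both assays on several donors with an IgG-depleted control, as laboratories' results differ. Proceed if depletion lowers CD107a and CD25 but spares IFN-γ.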